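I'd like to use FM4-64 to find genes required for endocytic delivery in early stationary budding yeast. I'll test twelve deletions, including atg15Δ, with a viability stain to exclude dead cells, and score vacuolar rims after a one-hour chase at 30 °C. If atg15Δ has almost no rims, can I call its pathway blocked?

Dead cells are the obvious worry in older cultures, but you are already excluding them.

What remains is a pass-or-fail score taken at one moment, which cannot separate a low rate from a rate of zero. In phage selections, rare sugar-binding proteins can seem missing after the standard few rounds, although further rounds bring them out.

Your hour corresponds to those few rounds. Cells still moving dye inward would be listed as blocked, and even wild type could fail.

Although 30 minutes suffices in log phase, plan on about 3 hours for early stationary wild type. Both atg15Δ and pep4Δ take longer, for no known reason, and often haven't completed delivery at that point. Give every strain its own time course, with 3-, 4- and 5-hour chases ending at the same culture age. Score rims, puncta and surface signal. A rising rim fraction would indicate delay, while a flat one should be reported only as incomplete delivery by 5 hours.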